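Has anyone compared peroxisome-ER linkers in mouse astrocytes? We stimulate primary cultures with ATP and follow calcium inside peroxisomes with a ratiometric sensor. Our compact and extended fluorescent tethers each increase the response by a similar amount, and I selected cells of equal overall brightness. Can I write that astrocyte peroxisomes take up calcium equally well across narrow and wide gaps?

You can't yet, because native contacts may conceal a difference. Run both tethers and a non-bridging control with and without verified Acbd5 knockdown, then test the tether-by-knockdown interaction across independent cultures. Similar enhancement does not guarantee similar rescue.

Equal brightness also leaves spacing tangled with location, since linkers can affect both delivery to peroxisomes and perinuclear clustering. Select cells with similar tether signal on peroxisomes and similar organelle positions.

The supporting evidence is slim and comes from HeLa cells, so run an astrocyte pilot. Any statement about gaps also needs electron microscopy.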